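To measure a chloride channel's fast gate in isolation, physiologists use a CLC-0 mutant whose slow gate is meant to remain open. In fact it closes often, and brief slow closures pass for fast ones. The estimated open probability is too low however long the recording runs.

Yeast geneticists meet a similar difficulty when they repress a potent enzyme's gene with glucose. Growth can suffer anyway, probably because a few molecules are still made and each modifies many targets. In both systems, incomplete suppression shifts the baseline, and it shifts it in every replicate.

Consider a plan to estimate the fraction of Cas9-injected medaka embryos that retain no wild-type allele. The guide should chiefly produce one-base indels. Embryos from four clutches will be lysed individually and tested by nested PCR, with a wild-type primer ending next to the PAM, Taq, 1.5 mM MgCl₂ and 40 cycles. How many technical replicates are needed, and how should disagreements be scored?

The edited allele corresponds to the repressed gene, assumed to yield nothing. Occasional mismatched priming would be the leak, and exponential copying would give a few molecules a large effect. We should suspect that fully edited embryos will score positive and the fraction will be underestimated. Triplicates could agree and all be wrong, and unlike a long channel closure, a false band has no feature by which to exclude it.

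The first replicates should therefore go to controls, namely wild type and sequenced one-base mutants. Test an annealing gradient, which can be sufficient at 16–30 cycles, although laboratories' findings conflict. Test MgCl₂ too, from 0.75 to 1.5 mM, keeping dNTPs at 200 µM and first-round product at 0.5–1 ng per 25 µl. Mouse loci suggest a narrow window near 0.8–1.0 mM that holds for 40–45 cycles, which needs confirming in medaka. Accept conditions where wild type amplifies three times out of three, mutants stay blank, and about 1% wild type is detectable. Then screen the embryos, sequencing those with blank or inconsistent inner reactions.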